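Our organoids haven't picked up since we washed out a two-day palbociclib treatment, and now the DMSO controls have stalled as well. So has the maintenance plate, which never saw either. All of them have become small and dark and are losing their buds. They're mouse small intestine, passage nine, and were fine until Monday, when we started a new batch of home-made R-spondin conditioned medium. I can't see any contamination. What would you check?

The new R-spondin conditioned medium is by far the likeliest cause. The timing fits, the maintenance plate rules out palbociclib and DMSO as the shared problem, and shrinking with bud loss is typical of inadequate Wnt signalling. Move your best wells into medium with a proven old batch or recombinant R-spondin 1 at 500 ng/ml today, since the stem cells won't last long without it.

I'd check these in order:

1. The batch may have too little activity. Check the producer cells' passage, selection history and harvest conditions. Compare it with a good batch in a TOPflash assay, with a little Wnt3a present, and remake it from an early vial if it's weak.
2. It may be inhibitory. Selection antibiotic, such as Zeocin, must be left out during conditioning, and overgrown producers leave exhausted medium. Test them for mycoplasma too, which you wouldn't see.
3. Something else may have changed in Monday's complete medium. Remake it with fresh EGF at 50 ng/ml, Noggin at 100 ng/ml and your usual supplements, and check whether the Matrigel lot changed.

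To separate these, divide the healthiest organoids among freshly made media containing good R-spondin, the new batch at your usual percentage, or both. If only the new batch alone fails, it's weak. If both conditions containing it fail, it's inhibitory. If all three grow, Monday's mix was at fault. Expect improvement in two to four days. If nothing grows, they may be too far gone, so repeat with a fresh thaw before investigating the matrix and incubator.

For rescue, replate gently and densely in fresh Matrigel with 10 µM Y-27632. Adding 3 µM CHIR99021 for two or three days can help, but keep it out of the comparison because it masks weak R-spondin. Thaw a backup once you have good medium.

Repeat the palbociclib experiment with healthy cultures, as this washout can't be interpreted. In future, test each batch for a passage before the old one runs out.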